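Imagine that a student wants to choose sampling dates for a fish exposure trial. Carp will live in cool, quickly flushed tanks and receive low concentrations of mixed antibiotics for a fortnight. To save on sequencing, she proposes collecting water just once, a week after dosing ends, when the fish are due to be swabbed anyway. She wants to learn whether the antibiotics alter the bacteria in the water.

Question 1. What would her single date miss?

It would miss the clearest shift. Treatment accounts for around 40% of variation at the end of exposure, but roughly a third of that a week later, when water is hard to separate from controls. Moving very early is no solution, as low doses can take two weeks to show clearly.

Question 2. Could a significant skin result fill the gap?

No. Skin remains detectably different for at least two weeks of washout, even when water looks much like controls. That contrast may reflect faster loss from water or merely unequal sampling, so she should compare the two with matched sample numbers.

Question 3. What should she do instead?

She should compare treated-to-control with control-to-control distances within each date, and track depleted taxa, which can stay low after the overall difference fades. She should therefore sample at least four tanks per group at baseline, on the last dosing day and after one clean week, and answer her main question from the last dosing day.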